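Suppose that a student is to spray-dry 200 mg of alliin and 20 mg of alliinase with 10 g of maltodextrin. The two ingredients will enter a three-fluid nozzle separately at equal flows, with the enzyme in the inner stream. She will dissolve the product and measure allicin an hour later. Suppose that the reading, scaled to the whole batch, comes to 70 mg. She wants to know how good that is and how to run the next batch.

A hasty report would blame any shortfall on heat-damaged enzyme, when this arrangement leaves the powder short of usable alliin.

1. How far is the reading from the maximum?

Each milligram of alliin can give 0.46 mg of allicin, so the ceiling is 200 × 0.46 = 92 mg. A reading of 70 mg is about 76% of that. A deficit of over a fifth is what to expect from inner-fed alliinase in maltodextrin at equal flows.

2. Would fresh alliinase in the vial close the gap?

No. Added enzyme helps only where unconverted alliin remains, and it does not rescue this kind of powder. Besides, alliinase survives mild drying in maltodextrin almost intact.

3. What should she change?

She should reverse the channels, because outer-fed enzyme gives the full theoretical amount. Her 1:10 enzyme-to-substrate mass ratio is already right. With 3% w/w maltodextrin, a 120 °C inlet and an outlet no hotter than 50 °C, she should feed alliin inside and alliinase outside at 2.5 mL/min each.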